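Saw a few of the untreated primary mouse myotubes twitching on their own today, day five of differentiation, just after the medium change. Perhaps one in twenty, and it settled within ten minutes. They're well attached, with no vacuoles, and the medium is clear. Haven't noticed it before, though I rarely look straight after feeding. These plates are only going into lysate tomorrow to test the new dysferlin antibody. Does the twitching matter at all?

No, it doesn't matter for your lysate. Spontaneous twitching is normal in primary mouse myotubes by day five and shows that they have matured enough to contract. A medium change often sets it off briefly through shifts in temperature and pH, so you probably just looked at the right moment.

Go ahead and harvest tomorrow. Dysferlin rises with differentiation, so these should be good material for testing the antibody. Just rinse gently with cold PBS, since contractile myotubes can peel off the plate.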